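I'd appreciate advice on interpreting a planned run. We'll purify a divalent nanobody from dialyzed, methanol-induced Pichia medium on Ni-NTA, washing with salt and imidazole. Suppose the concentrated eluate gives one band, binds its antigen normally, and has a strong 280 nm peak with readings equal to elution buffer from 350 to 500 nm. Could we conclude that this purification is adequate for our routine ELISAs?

A single band always leaves open whether something other than protein has come along, bound to the product. In Pichia preparations that can be a yellow pigment, which endures your washes and calls for an extra one with the detergent lauryldimethylamine N-oxide.

However, that pigment announces itself by absorbing broadly around 400 nm. Your supposed spectrum covers that region and finds nothing, and the strong protein peak shows that the sample isn't simply too dilute. There would be no detectable pigment for a detergent to remove.

So yes, those results would support your conclusion. Keep the salt and imidazole washes as they are, and go on to the ELISAs.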